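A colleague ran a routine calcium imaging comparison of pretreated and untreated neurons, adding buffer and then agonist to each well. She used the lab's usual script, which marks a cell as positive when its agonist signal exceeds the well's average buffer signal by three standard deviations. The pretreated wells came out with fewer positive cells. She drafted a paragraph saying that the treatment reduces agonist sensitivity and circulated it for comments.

This conclusion should wait until she inspects the buffer traces. If pretreatment made neurons respond to pipetting, their signals raised the thresholds, and the apparent decrease could conceal an increase. She should establish a single cap from pooled untreated buffer data, placing it above noise and beneath clear agonist signals. She should then rescore every well using the lesser of that cap and its own buffer mean plus three standard deviations. Buffer responses exceeding the cap belong in a separate percentage, which will show whether treatment changed mechanical sensitivity.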